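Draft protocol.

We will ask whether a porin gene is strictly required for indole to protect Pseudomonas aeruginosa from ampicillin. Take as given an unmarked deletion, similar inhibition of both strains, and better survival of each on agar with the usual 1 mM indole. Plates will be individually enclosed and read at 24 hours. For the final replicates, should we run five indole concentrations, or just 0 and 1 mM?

Comments.

Vapour reaching the controls is the obvious concern, but individual enclosures deal with that. The draft also rests a judgement on one standard setting, which can misrepresent behaviour elsewhere, as when a drug formulation releases well at the standard pH and poorly just below it. With indole, a mutation can move the protective dose, making a gene look required.

That mistake needs a mutant that fails at the standard dose. Yours is protected there, and no result at another concentration could undo that. Use the shorter design.

1. Spot both strains at 0 and 1 mM indole, with and without ampicillin.
2. Divide each ampicillin count by its matching antibiotic-free count.
3. If the protection replicates, report that the gene is not strictly required.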